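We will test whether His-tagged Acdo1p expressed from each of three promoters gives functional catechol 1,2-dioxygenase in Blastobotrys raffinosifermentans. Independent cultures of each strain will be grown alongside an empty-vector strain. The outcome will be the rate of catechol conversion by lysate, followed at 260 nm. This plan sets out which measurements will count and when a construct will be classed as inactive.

Each rate arises from the enzyme a culture makes and the share of its activity that survives preparation. cOmplete EDTA-free can eliminate over nine tenths, liquid-nitrogen freezing abolishes it, and a day's refrigeration of lysate removes around half. Conventional batch processing could therefore misclassify working constructs.

Only lysates measured immediately, unfrozen and without cocktail, will enter the comparison. Fresh cells will be lysed cold near pH 7.5 without EDTA. Reactions at 20-25°C will contain 0.5 mM catechol and 50 mM Tris-HCl, pH 7.5, and no EDTA, nickel, zinc or polyethylene glycols. Every session will include known-active Acdo1p.

After subtracting the empty-vector slope, we will calculate U/mL as (absorbance change per minute × reaction volume) / (16.8 × path length in cm × lysate volume).

A construct will be classed as inactive only under these conditions, and soluble but inactive protein will then prompt work on iron loading and tag placement. Negatives from treated, frozen or stored samples will be recorded as inconclusive, even after desalting, and replaced using fresh cultures.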